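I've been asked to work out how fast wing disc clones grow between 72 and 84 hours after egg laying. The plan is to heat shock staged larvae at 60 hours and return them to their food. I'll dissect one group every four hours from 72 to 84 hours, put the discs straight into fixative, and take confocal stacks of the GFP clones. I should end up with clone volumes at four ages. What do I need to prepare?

Young discs and a twelve-hour window make me think of adenosine deaminase. I would add it if I were starting long cultures at this age, and if cultured discs stopped growing, I would compare siblings with and without it before believing that the plateau was their own.

But all the growth I am measuring takes place inside feeding larvae. Each disc is fixed as soon as it comes out, so it spends none of those twelve hours in medium. A culture supplement has no role here, and neither does a comparison against vehicle.

What I need is the ordinary kit for a fixed time course: timed egg collections, uncrowded vials, a consistent heat shock and fresh fixative. I'll mount with spacers so that I don't flatten the tissue. I'll segment in three dimensions, since disc proper cells start getting taller and narrower around now and area could understate their growth. For each interval, I'll calculate ln(V₂/V₁)/(t₂ − t₁) from the mean clone volumes and read it as growth in the animal. My next job is to set up the egg collections.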